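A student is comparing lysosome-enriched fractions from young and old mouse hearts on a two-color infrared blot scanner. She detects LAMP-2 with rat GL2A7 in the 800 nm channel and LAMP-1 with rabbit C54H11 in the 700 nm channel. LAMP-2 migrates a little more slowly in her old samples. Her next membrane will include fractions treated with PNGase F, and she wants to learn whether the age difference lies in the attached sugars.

**Question 1. What should she expect in each channel after digestion?**

The 700 nm channel should show LAMP-1 as a sharper, much smaller band. The 800 nm channel will probably be blank. It is tempting to predict LAMP-2 at 40-50 kDa, and the protein should indeed migrate there, but GL2A7 is liable to lose its signal after PNGase F. Fluorescence depends on antibody binding just as chemiluminescence does, so the scanner offers no protection. The mechanism is unsettled and results across labs are mixed, so she should try one fraction first.

**Question 2. How should she set up a run that answers her question?**

Above all, she needs an antibody shown to bind deglycosylated mouse LAMP-2. One against the cytoplasmic tail is a good candidate because that region has no glycans, provided it covers the isoform she wants. If it was raised in rabbit, it needs a duplicate membrane, since her secondary could not distinguish it from C54H11.

She should estimate the product at 0.11 kDa per mature residue, which gives about 43 kDa before any O-glycans. Next, she should halve each fraction, denature and incubate the halves identically, and give enzyme to only one. Finally, she should run young and old samples side by side, keeping LAMP-1 as the digestion control.

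**Question 3. How should she interpret the scans?**

A normal GL2A7 mock signal, together with strong, shifted LAMP-1 in the lane where GL2A7 shows nothing, points to lost recognition. Finding LAMP-2 with the independent antibody confirms it. A missing mock signal suggests handling trouble or proteolysis instead. Disappearance alone proves neither complete digestion nor equal core sizes. She can assign the age difference to N-glycosylation when visible LAMP-2 bands differ in the mocks and line up in the digests.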